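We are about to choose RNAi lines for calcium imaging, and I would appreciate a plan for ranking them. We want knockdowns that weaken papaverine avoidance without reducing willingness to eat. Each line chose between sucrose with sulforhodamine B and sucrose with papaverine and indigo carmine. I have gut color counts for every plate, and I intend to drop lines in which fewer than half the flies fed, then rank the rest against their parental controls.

Repeat the assay with papaverine in the red food before dropping or ranking any line. Use 0.5 mg/mL sulforhodamine B with papaverine and 0.25 mg/mL indigo carmine in plain sucrose for all genotypes, alternating positions without exchanging dyes.

Indigo carmine becomes less visible over time in papaverine food. The knockdowns you want are those that eat that food, so they have the most feeding to hide. Their flies may look unfed or, after eating both foods, purely red. A real hit could thus fail your cutoff or seem to avoid papaverine normally. Recoding the blank flies cannot fix this, because the red counts are also suspect.

On the new plates, require at least 50% colored flies, then compute (red − blue)/(red + blue + purple). Shortlist lines with less negative scores than their parental controls and similar participation. Test those genotypes on red versus blue sucrose to check for altered dye preference.

The fading has not been quantified. You can look for it by holding blue food with and without papaverine for your full storage and assay time.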